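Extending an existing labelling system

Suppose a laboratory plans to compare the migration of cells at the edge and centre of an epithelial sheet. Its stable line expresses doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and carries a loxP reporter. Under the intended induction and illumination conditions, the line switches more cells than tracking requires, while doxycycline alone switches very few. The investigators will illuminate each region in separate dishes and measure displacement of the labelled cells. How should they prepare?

They should use the line they have. A construct with this layout warrants suspicion when it photoconverts but adds no recombination above a low dark background. That unexplained failure occurs in stable, inducible HEK293T cells, and it is the reason for choosing full-length Cre followed by one PhoCl and two ERT2 domains in a new build.

Here, however, illumination already produces ample reporter switching relative to doxycycline alone. This is direct evidence of recombination, which a colour change in PhoCl could never supply. Whatever disables the flanked fusion elsewhere is not preventing labelling in this line. Rebuilding would take time and could introduce additional leak.

Preparation is therefore routine. The investigators retain their doxycycline dose and light schedule, expose the edge or the centre, and allow the reporter to develop for the usual interval. Unlit, induced dishes accompany each run to show how many labelled cells arise outside their control. They then track the marked cells and compare displacement between regions across independent cultures, leaving the construct unchanged.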